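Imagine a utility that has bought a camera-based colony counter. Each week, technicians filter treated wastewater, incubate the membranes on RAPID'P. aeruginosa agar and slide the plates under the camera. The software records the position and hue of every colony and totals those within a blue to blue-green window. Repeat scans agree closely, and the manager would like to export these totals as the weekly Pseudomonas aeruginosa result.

A camera applies a poor rule just as consistently as a good one. In effluent, that window captures mainly other bacteria and excludes most P. aeruginosa, whose colonies tend to carry some brown. So our first job is to widen it to blue, green, brown and their mixtures.

Now, what can the image never tell us? It cannot tell us whether a colony could grow without the membrane under it. Many of the impostors cannot, whereas P. aeruginosa nearly always can.

We exploit that cheaply. Choose membranes bearing 10–80 colonies, and use the image as a map to restreak each flagged colony on the same agar, eight to a plate. Incubate for 21 ± 3 hours at 41.5 °C. About one in four will fail. Count those returning in a target colour, divide by the millilitres filtered and multiply by 100. That is the result to export per 100 mL.

Support for these proportions is still slim, so validate your settings by identifying colonies of every hue from several membranes.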